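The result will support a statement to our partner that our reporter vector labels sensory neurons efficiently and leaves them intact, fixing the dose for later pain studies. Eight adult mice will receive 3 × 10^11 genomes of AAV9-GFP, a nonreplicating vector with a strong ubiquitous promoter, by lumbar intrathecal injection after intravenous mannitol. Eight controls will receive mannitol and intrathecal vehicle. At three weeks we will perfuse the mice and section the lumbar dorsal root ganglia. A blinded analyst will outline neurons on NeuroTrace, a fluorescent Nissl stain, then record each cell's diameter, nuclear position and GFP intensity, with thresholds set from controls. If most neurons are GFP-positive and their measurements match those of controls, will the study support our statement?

Diameter and nuclear position are reasonable signs of injury, since damaged sensory neurons can swell or shrink and push their nuclei to the edge. Mannitol and the injection could cause changes of their own, but your controls receive both. Ganglion autofluorescence could mimic GFP, but thresholds set from controls handle that adequately.

The harder issue is which cells get measured. Outlining on a Nissl stain works when every neuron is still present and stains normally. Although your vector cannot replicate, heavy expression from a strong promoter can stress and kill dorsal root ganglion neurons, and your intrathecal dose is substantial for a mouse. Three weeks is long enough for some to die and be cleared. NeuroTrace also binds mainly ribosomal RNA, which disperses in injured neurons, so the most affected survivors may stain faintly and never be outlined. Blinding cannot recover either group.

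Suppose that 80 of every 100 neurons are transduced, and the 20 expressing most strongly disappear from view. You would score 60 of the remaining 80 as positive, a pleasing 75%, and all might look normal despite a fifth being lost or damaged. Preferential loss of large neurons might shift the diameter distribution, but losses spread across sizes would not. Nor does normal shape exclude an injury response that changes excitability, which would confound your later pain studies.

So that result would support efficient labeling of the neurons you can see, but not the claim that they are left intact. I am confident about this gap, though toxicity at your dose is only a plausible risk. Before fixing the dose, estimate total neurons per ganglion stereologically at matched lumbar levels, using an independent marker such as PGP9.5, and stain adjacent sections for the injury marker ATF3. If counts match within a reasonably tight margin across mice and ATF3 stays at control levels, you can tell your partner that you found no appreciable loss or injury at three weeks.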